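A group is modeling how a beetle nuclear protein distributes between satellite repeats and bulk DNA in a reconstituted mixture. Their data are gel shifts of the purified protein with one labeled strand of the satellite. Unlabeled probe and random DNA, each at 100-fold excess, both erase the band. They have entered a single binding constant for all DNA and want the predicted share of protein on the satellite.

That share depends on relative affinities, so first derive what the gel constrains. Let probe and competitor have free concentrations L and C, and dissociation constants Kp and Kc. Free, probe-bound and competitor-bound protein occur in the proportions 1 : L/Kp : C/Kc.

With limiting protein and saturating probe, free protein is negligible. The surviving signal is therefore

f = (L/Kp)/(L/Kp + C/Kc) = 1/(1 + x/r),

where x = C/L and r = Kc/Kp.

At x = 100, equal affinities leave 1% and a tenfold preference leaves 9%. Both lanes can look empty, yet the odds of occupying the repeat differ tenfold. The equation also contains no term for the complementary strand, which could bind far more tightly.

The model therefore needs separate measurements. Immobilize each strand, the duplex and matched scrambles at equal, low density for surface plasmon resonance. Vary protein concentration P and fit equilibrium responses to R = Rmax × P/(Kd + P). Weight each DNA by its free concentration divided by its apparent Kd, and calculate the satellite's share from those weights.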